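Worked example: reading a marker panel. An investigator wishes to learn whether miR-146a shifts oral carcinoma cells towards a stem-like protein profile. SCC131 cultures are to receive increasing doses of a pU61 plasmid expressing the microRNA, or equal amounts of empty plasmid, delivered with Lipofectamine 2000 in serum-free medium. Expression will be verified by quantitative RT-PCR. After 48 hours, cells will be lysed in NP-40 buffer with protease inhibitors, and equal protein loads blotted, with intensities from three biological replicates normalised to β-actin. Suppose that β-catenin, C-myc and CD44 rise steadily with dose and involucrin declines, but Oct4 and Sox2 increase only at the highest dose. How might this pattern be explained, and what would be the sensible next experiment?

Let's start with the markers that move together. C-myc and CD44 are β-catenin-responsive genes, so their rise alongside β-catenin, with falling involucrin, suggests graded signalling and reduced differentiation. Oct4 and Sox2 may need a stronger signal, or may simply be too scarce to detect changes at lower doses.

Could any overexpressed small RNA do this? Empty plasmid matches the DNA and transfection burden, but makes no hairpin to compete for Exportin-5 or Argonaute. To explain the whole pattern, that competition would have to be substantial even at low doses and produce a coordinated shift away from differentiation. We can't exclude it, but it is most plausible at the top dose, so Oct4 and Sox2 are our least secure observations. We also have a specific route available, since miR-146a can repress Numb, which restrains Notch and β-catenin signalling.

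Our likeliest reading is that miR-146a promotes a stem-like protein profile through β-catenin, with a higher threshold for Oct4 and Sox2. Next we would repeat the dose series with and without β-catenin knockdown, blotting for Numb too and including a seed-mutant hairpin. We expect knockdown to blunt the shift and the mutant to be inactive. Sphere formation could then test whether the cells also behave like stem cells.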